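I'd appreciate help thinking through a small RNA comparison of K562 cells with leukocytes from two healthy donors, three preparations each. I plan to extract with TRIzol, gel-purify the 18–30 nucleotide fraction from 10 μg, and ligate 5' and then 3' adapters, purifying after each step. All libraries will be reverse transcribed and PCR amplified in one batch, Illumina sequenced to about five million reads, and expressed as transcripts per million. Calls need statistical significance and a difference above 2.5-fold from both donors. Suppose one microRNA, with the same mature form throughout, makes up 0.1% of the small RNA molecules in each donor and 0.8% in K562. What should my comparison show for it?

The obvious expectation is an eightfold increase in K562, from about 1,000 to 8,000 transcripts per million if you normalise to all small RNA reads. At five million usable reads, that is roughly 5,000 against 40,000 counts, so counting noise is negligible.

The main thing that could distort this is adapter ligation, which captures some sequences far more efficiently than others. Your microRNA could therefore appear well above or below its true share. To change the fold difference, though, its capture relative to the rest of the library would have to differ between samples, and by more than threefold to pull eightfold below your cutoff. Here the mature sequence, adapters and protocol are identical, so its bias largely cancels in the ratio. Differences in the rest of the RNA pool may shift that ratio modestly, but are unlikely to use up such a margin.

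The expectation holds. With reasonably consistent preparations, you should call this microRNA significantly higher in K562 than in both donors, by roughly eightfold.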